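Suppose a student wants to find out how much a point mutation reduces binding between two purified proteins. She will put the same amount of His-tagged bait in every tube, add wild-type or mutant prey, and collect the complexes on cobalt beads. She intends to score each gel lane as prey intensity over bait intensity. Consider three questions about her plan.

Her denominator is measured after the prey has had a chance to change it.

1. Why could that matter? On cobalt beads, wild-type DnaA boosts His-YfdR recovery, whereas the weak binder F46A doesn't. Division therefore shrinks the gap between them.

2. Does her pair do this? That is unproven, so she should compare bait recovery alone and with each prey's highest dose.

3. What should she report? Unless those recoveries clearly agree, she should give prey recovered with bait minus prey recovered without it, at matched inputs, and list recovered bait separately.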